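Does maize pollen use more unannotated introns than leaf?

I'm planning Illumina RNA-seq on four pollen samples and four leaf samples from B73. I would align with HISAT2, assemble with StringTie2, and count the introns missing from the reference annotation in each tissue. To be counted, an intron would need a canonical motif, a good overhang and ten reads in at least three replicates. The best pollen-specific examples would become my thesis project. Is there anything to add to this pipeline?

Run EASTR on every sample between HISAT2 and StringTie2. HISAT2, like STAR, reports false introns between similar repeats that lie close together, and suspect junctions make up a far larger share of spliced alignments in maize pollen than in leaf. They can have canonical motifs, turn up in every replicate and even appear in the annotation, so some would meet your criteria and make pollen look more inventive than it is. Probably an unspliced read with a few mismatches earns a better score when divided between two copies.

1. Give EASTR each alignment file and the genome you aligned to. It compares 100-base windows around the two splice sites, counts how often the similar sequence occurs in the genome, and removes alignments at suspect junctions. Save the flagged list, because some entries could be real.

2. Assemble from the filtered files. In maize, expect a few percent fewer unannotated introns and the loss of up to a few dozen reference transcripts per assembly. Tuning HISAT2 won't give the same benefit.

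3. Apply your motif, overhang and read thresholds as planned. Junctions with dissimilar flanks pass the screen and still need them.

4. Report the flagged fraction for each tissue, then recount distinct junctions and base your comparison on those counts. Even if pollen really does express more repeat RNA, the resulting false junctions aren't additional splicing.

5. If a junction you want for your thesis is flagged, realign its reads end-to-end with splicing disabled. If they fit a repeat copy with only a few differences, they can't establish the intron, so drop it. If they fit only when spliced and reach unique sequence on both sides, keep it as a candidate, test genomic DNA for a deletion, and look for confirmation in direct RNA reads.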